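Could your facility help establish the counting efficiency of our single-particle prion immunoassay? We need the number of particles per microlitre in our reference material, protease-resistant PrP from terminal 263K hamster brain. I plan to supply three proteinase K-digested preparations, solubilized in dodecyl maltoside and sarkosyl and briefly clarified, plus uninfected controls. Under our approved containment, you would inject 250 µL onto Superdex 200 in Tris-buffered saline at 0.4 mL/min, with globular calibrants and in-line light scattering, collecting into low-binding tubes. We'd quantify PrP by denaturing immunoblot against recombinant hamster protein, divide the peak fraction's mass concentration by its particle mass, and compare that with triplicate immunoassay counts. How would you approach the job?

Dividing mass concentration by particle mass gives a valid count only if both numbers describe the same, reasonably uniform particles. The immunoblot is a modest concern, since denaturation exposes epitopes in both sample and standard, provided the antibody recognizes the protease-resistant core. Residual cellular PrP should be removed by digestion, which the uninfected controls will check.

The separation is more doubtful. Superdex 200 is designed for soluble, compact proteins below roughly 600 kDa. Protease-resistant 263K PrP consists largely of sticky fibrils and bundles, which detergent frees from membranes without dissolving, although reported particle sizes differ between laboratories. At roughly one 25 kDa molecule per half nanometre, even a 100 nm fibril weighs about 5 MDa. Brief clarification will leave many such particles suspended, and entering detergent-free saline encourages further clumping. Much of the PrP would probably lodge on the column or emerge unresolved in the void volume.

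A convincing peak could still appear, because detergent-lipid micelles and protease-resistant ferritin can elute within the working range. Any PrP travelling with them would be assigned their mass. Globular calibrants cannot size rods, and although light scattering avoids that calibration, it reports a weight average of everything eluting together. In the void, the largest aggregates would dominate, understating particle number and inflating apparent counting efficiency. Uninfected controls would expose background but not selective loss of fibrils.

The risk of a misleading count from this column is high, so two changes are warranted. First, replace it with asymmetric flow field-flow fractionation under the same containment, using multi-angle scattering and concentration detection, and compare calculated numbers with immunoassay counts in narrow fractions. Second, establish a PrP mass balance, checking both recovery from the input and whether PrP accounts for most of the mass in each fraction used. If other brain material dominates, the scattering mass cannot be assigned to prions, and that fraction should not be used to quote an efficiency.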